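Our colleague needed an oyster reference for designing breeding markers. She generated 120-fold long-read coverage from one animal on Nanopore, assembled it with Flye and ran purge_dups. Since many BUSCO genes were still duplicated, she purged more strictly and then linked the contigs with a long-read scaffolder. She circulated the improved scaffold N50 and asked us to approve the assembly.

Scaffold N50 does not show that the underlying problem is solved. Oysters are very heterozygous, and their divergent alleles branch the assembly graph. Her joins may carry leftover allelic copies into scaffolds, making unique marker sites appear repeated.

We recommend using the haplotig calls to filter her reads. She should return to the unpurged contigs, assign reads with LAST and last-split, and eliminate those that belong to haplotigs. The rest, unaligned reads included, should go into a new Flye run, which will meet fewer branches.

She should continue this cycle until purge_dups detects no further haplotigs, recalibrating its cutoffs as filtered regions sink to half coverage. Every round remains a candidate. The one to polish has the best combination of contig N50 and low BUSCO duplication, with completeness intact, wherever it falls in the series. Her original reads should cover most of it at full depth.

This strategy rests on limited experience with much smaller genomes and has not been benchmarked against scaffolding. She should compare it with both her once-purged and scaffolded versions.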